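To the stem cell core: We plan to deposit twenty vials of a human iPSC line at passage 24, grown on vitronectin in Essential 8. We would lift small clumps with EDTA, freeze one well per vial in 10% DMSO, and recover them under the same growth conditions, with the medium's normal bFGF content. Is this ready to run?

Yes to the format, and I have checked your harvest and recovery choices against your growth conditions, because handling rules can reverse when a cell's surroundings change. On inactivated human mesenchymal feeders without added bFGF, for example, Accutase single cells yield more colonies after thawing than collagenase clumps, and supplying bFGF lowers recovery.

That exception rests on a feeder layer that keeps the cells undifferentiated without the supplement. Your vitronectin plates have no feeders at all. The cells depend on the bFGF in Essential 8, and small EDTA clumps are an established way to freeze them. Go ahead as written, keeping the clumps intact and thawing into complete medium.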